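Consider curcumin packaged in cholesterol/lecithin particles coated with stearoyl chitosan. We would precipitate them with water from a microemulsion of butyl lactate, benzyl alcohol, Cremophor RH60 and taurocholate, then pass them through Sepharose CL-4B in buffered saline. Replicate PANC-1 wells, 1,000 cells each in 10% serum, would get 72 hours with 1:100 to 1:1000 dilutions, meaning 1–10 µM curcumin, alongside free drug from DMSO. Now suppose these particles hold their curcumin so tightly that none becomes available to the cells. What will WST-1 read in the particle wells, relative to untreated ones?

If the curcumin stays locked away, we are left with whatever the carrier does to the cells and whatever the particles do to the optical reading.

Let's take the carrier first. Benzyl alcohol, butyl lactate, Cremophor and taurocholate can all injure cells, and 1,000 cells offer little material to soak them up. However, precipitation moves the solvents into the water, and CL-4B separates the particles from small molecules and most micelles. Even if a pessimistic 0.1% solvent survived, we would have only 0.001% in the strongest well, far below harmful levels. The stock contains 1 mM curcumin, or 0.37 mg/mL, so a loading of several percent implies very roughly 50–100 µg/mL carrier at the top dose. That is mostly cholesterol and lecithin, with a little chitosan and bound surfactant buffered by 10% serum. Substantial toxicity would probably need considerably more.

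Now we can consider colour. Trapped curcumin still absorbs near the 440–450 nm formazan reading. At 10 µM over a 3 mm path, we estimate roughly 0.1 absorbance unit, and a tenth of that at 1 µM. This could modestly lift the top dose, but cell-free wells containing the same particle dilutions let us subtract it.

So we expect the particle wells to read about the same as untreated ones, near 100% across 1–10 µM after that subtraction, while free curcumin will probably lower the signal towards the top dose. Drug-free particles taken through the same column would confirm that the carrier is quiet.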